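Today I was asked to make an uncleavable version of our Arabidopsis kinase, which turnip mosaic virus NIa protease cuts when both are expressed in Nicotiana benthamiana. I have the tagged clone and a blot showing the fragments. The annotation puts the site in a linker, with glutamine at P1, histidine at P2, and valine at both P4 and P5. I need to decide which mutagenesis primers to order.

This protease favors valine at P4 and a small P1′ residue, and can occasionally do without glutamine at P1. If I only swap glutamine for alanine, I must therefore check the mutant in neighboring registers. One residue upstream, my P5 valine becomes P4 and the new alanine becomes P1′, so cutting could continue after the histidine. I will order primers changing both P2 and P1 to alanine, after rescanning that design. The shift is inferred from one protein, so I will blot both mutants beside wild type and look for fragments.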